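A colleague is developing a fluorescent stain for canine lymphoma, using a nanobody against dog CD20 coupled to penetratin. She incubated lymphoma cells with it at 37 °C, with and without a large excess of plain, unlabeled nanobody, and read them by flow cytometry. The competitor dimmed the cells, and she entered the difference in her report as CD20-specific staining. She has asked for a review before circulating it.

Subtracting blocked from total signal is standard, but it assumes that the competitor acts only at CD20. Plain nanobody can also reduce a penetratin conjugate's binding to cells lacking the target, so her difference is not even a safe minimum.

She should stain matched CD20-negative cells, ideally a knockout, both with and without competitor, and deduct their drop from the drop on the lymphoma cells. This correction has not been validated, although similar blocked signals on both lines would support it. Until then, her report should say "blockable staining."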